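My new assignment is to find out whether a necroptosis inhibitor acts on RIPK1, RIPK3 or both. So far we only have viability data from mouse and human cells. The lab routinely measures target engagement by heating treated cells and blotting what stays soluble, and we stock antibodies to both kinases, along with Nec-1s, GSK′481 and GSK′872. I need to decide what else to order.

I need recombinant kinase domains from both species. Our cellular assay will serve for RIPK1, but I have no working RIPK3 control for it. Although GSK′872 binds that kinase, I should expect its curve to sit on the vehicle curve in either species. My compound could bind just as invisibly.

I will therefore decide RIPK3 binding by dye-based melts of purified protein, followed by an ADP-detection activity assay, using GSK′872 at 30 µM and 1 µM respectively. I will believe a negative only if that control both stabilizes and inhibits.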